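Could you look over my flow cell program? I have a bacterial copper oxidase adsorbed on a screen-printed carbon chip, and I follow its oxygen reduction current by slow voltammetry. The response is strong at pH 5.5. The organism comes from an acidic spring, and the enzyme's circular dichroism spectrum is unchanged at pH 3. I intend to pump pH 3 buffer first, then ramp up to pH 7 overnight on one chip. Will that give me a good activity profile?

Starting at pH 3 could spoil every later reading. An enzyme that stays folded in acid can be permanently inactivated at that pH on an electrode, probably by distorting while still attached. Some proteins escape this, so measure the limit for yours on these chips.

1. Collect your essential data at pH 5.5 first.
2. Work downward in half units, using a new chip for each target. Run pH 5.5, the target, then 5.5 again.
3. Divide the final background-subtracted catalytic current by the initial one, keeping potential, oxygen and flow identical.
4. Compare that ratio with a chip given the same pumping and valve switches entirely at pH 5.5. This accounts for washout and ageing.

Where recovery falls clearly below the control, retire the chip and leave that pH out of the enzyme's profile. Check the dissolved enzyme's visible absorption there too. An intact copper spectrum and fold point toward the interface, and surface infrared can help separate detached enzyme from altered enzyme. Program your ramp only across the range that recovers after equally long exposures.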